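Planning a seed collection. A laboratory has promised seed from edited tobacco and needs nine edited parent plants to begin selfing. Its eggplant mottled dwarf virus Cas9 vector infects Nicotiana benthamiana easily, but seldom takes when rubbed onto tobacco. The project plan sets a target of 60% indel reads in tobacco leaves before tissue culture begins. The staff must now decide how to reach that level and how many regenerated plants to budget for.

The usual plan grafts tobacco on top to draw in virus and budgets 9 / 0.60 = 15 plants, which overestimates both delivery and recovery. Instead, use tobacco as the rootstock and inoculate a healed N. benthamiana scion. Limited evidence suggests about triple the editing, so confirm by sequencing the rootstock leaves. Then halve the measured frequency, because infected cells apparently regenerate poorly. Leaves at 60% predict about 30% edited plants, requiring 30 regenerants on average, or about 45 with a margin. Check inheritance and virus loss after selfing.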